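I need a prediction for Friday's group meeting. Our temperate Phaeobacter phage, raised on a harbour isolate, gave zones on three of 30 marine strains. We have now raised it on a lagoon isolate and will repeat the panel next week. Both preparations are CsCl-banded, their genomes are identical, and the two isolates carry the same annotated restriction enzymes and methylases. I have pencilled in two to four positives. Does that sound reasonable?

A phage's spot range depends partly on the bacterium that last produced it, even when all your checks agree. Two to four is therefore too tight. The count could stay low or fall, but around twenty is also possible.

Look for other phages raised on both isolates. If their lagoon stocks are consistently broader, raise your forecast accordingly. Otherwise, present a wide interval spanning severalfold change, as the evidence is too thin for a standard multiplier. Next week, run both preparations together at matched titre in triplicate, recording clear and turbid zones separately.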